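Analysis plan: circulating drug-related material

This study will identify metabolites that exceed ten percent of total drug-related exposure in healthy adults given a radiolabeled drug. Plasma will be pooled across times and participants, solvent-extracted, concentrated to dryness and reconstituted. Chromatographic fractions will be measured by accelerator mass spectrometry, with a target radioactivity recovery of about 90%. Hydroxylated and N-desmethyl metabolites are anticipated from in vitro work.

Meeting the recovery target will not be taken as proof of a complete profile. Recovery measures label alone, and an unstable hydroxylated metabolite can circulate without giving a peak. Loss during processing is the leading explanation, ahead of survival at a level missed when fractions are selected. Lost material could either become another metabolite, inflating its share, or stay unrecovered.

Untouched aliquots will be frozen before pooling. Any anticipated metabolite that is absent will prompt these steps.

1. Plasma spiked with microsomal incubate will undergo, in replicate, either one cold precipitation without evaporation or the full method.

2. The metabolite and its suspected product will be measured relative to parent on the same LC-MS. Depletion by the full method will establish loss, and an equivalent product increase will suggest conversion.

3. Detection will first be attempted by LC-MS of newly thawed study aliquots, using the short method if it conserves the metabolite.

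The N-desmethyl share will not be corrected without evidence. A metabolite seen only in these aliquots will be reported as circulating but unquantified, and classified against the threshold only after a calibrated assay with stability controls.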